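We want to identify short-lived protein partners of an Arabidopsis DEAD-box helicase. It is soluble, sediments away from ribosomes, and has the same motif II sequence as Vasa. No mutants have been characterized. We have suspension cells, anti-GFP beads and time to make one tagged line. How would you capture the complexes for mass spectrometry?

A shared catalytic motif invites you to copy a relative's trapping mutation. But the motif tells you how to stop the chemistry, and says little about which proteins will cling to the stopped enzyme.

You would be copying Vasa's E→Q change, which in DDX43 allows RNA clamping but diminishes Argonaute recovery. Should yours behave similarly, your only line would miss partners.

Tag the full-length wild type, and attempt the stall in the extract. Use 1 mM EDTA with no magnesium or ATP, bind for an hour at 4°C, and wash three times in that buffer. Support for chelation comes only from insect cells, and metal-dependent complexes may fall apart, so compare 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP. Look for bait-specific bands on a silver-stained gel. Then analyze preparations both with and without nucleotide, because it is essential for some interactions and disrupts others.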